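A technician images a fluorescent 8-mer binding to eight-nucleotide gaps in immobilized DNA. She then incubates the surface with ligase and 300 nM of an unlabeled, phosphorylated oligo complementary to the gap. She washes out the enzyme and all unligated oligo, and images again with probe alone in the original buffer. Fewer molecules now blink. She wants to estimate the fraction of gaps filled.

**When can an unlabeled oligo shorten probe dwells?** It can do so when free in solution at roughly 100–600 nM, competing for the same short gap. Reports vary, so check such mixtures by titration.

**Does that apply here?** No. The free oligo was removed before imaging, so none remains to disturb a bound probe. Open gaps should retain their usual dwell time.

**How should she calculate the filled fraction?** She should use ordinary site counting: 1 − (active sites afterward)/(active sites before). Equal recording times and a mock-treated surface let her account for sampling and site loss.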